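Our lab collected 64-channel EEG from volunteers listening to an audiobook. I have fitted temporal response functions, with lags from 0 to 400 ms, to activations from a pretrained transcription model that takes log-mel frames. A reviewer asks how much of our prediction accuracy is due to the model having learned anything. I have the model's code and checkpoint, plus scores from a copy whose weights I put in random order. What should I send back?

Send a comparison with the same architecture at its default initialization, and hold off interpreting the reordered copy. Default weights are usually small and full rank, so most of the input survives them. Trained weights tend to be larger, and shuffling them can wipe out information, probably by saturating units. Your copy could therefore predict EEG worse than a network that never learned anything, exaggerating your answer to the reviewer.

First, and most importantly, build the model from its code without loading the checkpoint, including any stored normalization statistics. Keep the fixed log-mel processing the same. Repeat for several seeds and fit your response functions to each.

Second, fit that same regression to the log-mel frames themselves, again using 0 to 400 ms.

Third, establish a strong acoustic baseline. Try a cochleagram as well as log-mel features, and pick on validation data. Uncompressed amplitudes would be too easy to beat.

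Fourth, compare the early untrained layers with the fit from the second step. They should be roughly level. If they are well below it, suspect the control and look for units that are silent or stuck at their limits. Trailing a better cochleagram is not in itself a fault.

Fifth, give the reviewer trained minus freshly initialized accuracy, with the acoustic baseline beside it. Expect much less gain than a waveform model would show, since yours is handed a spectrogram from the start.

Sixth, account for your existing scores by writing trained − shuffled = (trained − fresh) + (fresh − shuffled). The first bracket is the improvement from learning, and the second is the effect of your choice of control.

Support for this comes from monkey cortical spiking, with little direct testing of shuffling, and saturation remains a proposed explanation. The penalty varies with stimuli and perhaps with activation functions and normalization, so let the second bracket tell you its size for your EEG.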